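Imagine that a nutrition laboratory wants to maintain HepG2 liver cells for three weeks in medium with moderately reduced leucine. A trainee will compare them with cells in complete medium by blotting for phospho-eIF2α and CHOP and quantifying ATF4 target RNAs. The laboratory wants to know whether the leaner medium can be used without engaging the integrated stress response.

**1. What would a quick verdict of "no response" get wrong?**

It would treat unchanged markers as proof of unchanged ATF4 translation. In K562 cells lacking IGHMBP2, translation readouts climb modestly while those markers show no detectable increase. That does not establish the same behavior under prolonged leucine restriction, but it warrants a check.

**2. What should the trainee add?**

He should introduce a flow reporter with ATF4's upstream open reading frames ahead of mApple and a separate EGFP cassette, then verify induction with thapsigargin. Cultures in both media get DMSO or 500 nM ISRIB, a pathway inhibitor, for 24 hours. On four days, he divides median mApple/EGFP by the complete-medium DMSO value and inspects each color, since falling EGFP alone raises the ratio. With no missing gene to re-express, restoring leucine provides the corresponding reversal control.

**3. How should he decide?**

He tests the medium-by-treatment interaction on log ratios. Increased mApple, with a ratio gap significantly narrowed by both ISRIB and leucine, is consistent with mild signaling. If markers stay flat and ratios match within daily scatter, he should report no detectable activation and adopt the medium.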